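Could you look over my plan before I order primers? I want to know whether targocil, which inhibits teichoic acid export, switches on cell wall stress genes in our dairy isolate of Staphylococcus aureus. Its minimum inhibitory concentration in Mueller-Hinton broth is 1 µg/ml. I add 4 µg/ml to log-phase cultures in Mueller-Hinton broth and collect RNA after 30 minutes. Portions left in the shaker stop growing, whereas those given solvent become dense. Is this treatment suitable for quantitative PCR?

Yes, go ahead. Broth potency can mislead when cells sit without dividing in something like serum, where growth cannot reveal a failed block and the polymer must be measured. Your cells are dividing in the medium used to establish the dose, and their arrest shows that the drug is active. Keep 4 µg/ml, harvest treated and solvent samples together from at least three independent cultures, and normalize to stable reference genes. Report the fold changes as the response to targocil in broth. You need no extra inhibitors or polymer assays.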